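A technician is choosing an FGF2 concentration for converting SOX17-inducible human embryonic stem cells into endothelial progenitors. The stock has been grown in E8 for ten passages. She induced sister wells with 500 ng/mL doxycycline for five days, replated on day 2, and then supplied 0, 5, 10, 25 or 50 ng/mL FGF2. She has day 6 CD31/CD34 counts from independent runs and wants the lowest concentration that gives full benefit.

Purity reflects both the starting culture and the induction. When cells come from mTeSR1, a low plateau may reflect their maintenance medium, and adapting them to E8 comes first. These cells have already spent ten passages in E8, so that concern does not apply, and differences among sister wells can be read as dose effects.

She should therefore calculate purity = CD31+CD34+ cells ÷ live single cells for each well, plot it against FGF2 concentration, and select the lowest dose on the plateau across runs. That will probably be near 25 ng/mL.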